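Plant physiologists apply streptomycin to stop chloroplast protein synthesis, so that they can study light damage without repair. The drug also delays clearance of the protective pigment zeaxanthin, apparently indirectly. Assuming that clearance carries on normally therefore misrepresents the treated leaf.

Cell biologists use bafilomycin to preserve proteins arriving in lysosomes. However, the pump it inhibits also acidifies the Golgi, and long treatment probably holds some cargo there, hiding its true destination. In both fields, the intervention reaches beyond the step under study, and independent evidence is needed to interpret it.

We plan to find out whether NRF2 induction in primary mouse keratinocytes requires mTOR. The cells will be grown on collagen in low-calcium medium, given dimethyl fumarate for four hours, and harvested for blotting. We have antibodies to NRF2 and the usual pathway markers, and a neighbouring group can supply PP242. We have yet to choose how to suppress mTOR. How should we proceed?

The open choice is how to remove one activity without disturbing others. Any additional action that lowers the readout will masquerade as a requirement for the target. The convenient drug, PP242, would occupy streptomycin's position, and could send us after a translation mechanism that does not operate. Unlike the pigment enzyme, however, the second target here is unidentified, so we cannot simply assay it.

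In HEK293T cells, PP242 can stop NRF2 accumulating although Torin1, rapamycin and starvation permit it. The block is probably off-target, and a short half-life need not mean dependence on mTORC1. Results differ among laboratories, and for keratinocytes this is only a suspicion.

To settle it, compare those four treatments with vehicle, with and without activator. Start with 250 nM Torin1 and 20–100 nM rapamycin. Adjust PP242 and Torin1 until phospho-S6K and phospho-4E-BP1 fall equally. A block confined to PP242 points away from mTOR, whereas a block by both merits genetic confirmation.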